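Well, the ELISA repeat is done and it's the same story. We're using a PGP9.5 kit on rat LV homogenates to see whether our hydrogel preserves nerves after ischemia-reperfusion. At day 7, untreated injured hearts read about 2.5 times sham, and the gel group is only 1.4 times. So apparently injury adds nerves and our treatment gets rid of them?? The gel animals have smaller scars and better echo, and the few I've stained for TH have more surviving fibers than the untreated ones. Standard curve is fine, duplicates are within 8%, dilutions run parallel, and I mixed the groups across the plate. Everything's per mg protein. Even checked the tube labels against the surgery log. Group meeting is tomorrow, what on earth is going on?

Your ELISA is probably measuring PGP9.5 correctly, but it can't serve as your nerve readout. PGP9.5 is UCHL1, which cardiomyocytes also make, and they may supply most of it even in your shams. They make more after infarction, so the total can rise while nerves are lost. Smaller injuries would induce less, fitting your scars, echo and TH staining.

I'd consider these in order:

1. Myocytes are making more of it, especially in the border zone. Their share in rat is uncertain, so costain PGP9.5 with TH and troponin, plus vimentin or alpha-SMA for any contribution from scar fibroblasts. Look for myocyte signal that is above sham in untreated hearts and reduced by the gel.
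2. Larger injuries are provoking more sprouting. In that case, the extra PGP9.5 will sit in thin GAP43-positive fibers, which can be weak for TH.
3. The homogenates contain different proportions of scar. Next time, dissect infarct, border and remote tissue separately, though even remote tissue will contain myocyte PGP9.5.

Tonight, plot PGP9.5 against scar size for each animal, colored by group. A shared upward trend would support it tracking injury, although only staining will identify the source.

Tomorrow I'd say, "The gel reduces the injury-associated rise in UCHL1, which probably comes largely from myocytes. Preliminary TH staining suggests better fiber preservation, and we're localizing the signal next."

Then make blinded, regional TH fiber density in all animals your main endpoint, with tissue norepinephrine as backup. Skip the third ELISA.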